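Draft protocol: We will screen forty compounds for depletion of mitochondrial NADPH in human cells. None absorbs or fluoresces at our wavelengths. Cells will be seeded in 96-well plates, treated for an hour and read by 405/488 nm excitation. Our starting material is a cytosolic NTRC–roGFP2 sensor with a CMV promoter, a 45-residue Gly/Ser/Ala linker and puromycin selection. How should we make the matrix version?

Comments: Optical interference, the usual screening worry, is excluded by your compounds' spectra.

However, the sensor's credentials all come from outside the membranes it must cross. A correctly addressed protein can still go undelivered. In darkened leaf cells, for example, one destined for the chloroplast's internal membranes can remain in its fluid interior, probably because insertion needs a light-generated proton gradient.

Here, stranded sensor would report the cytosol, and compounds acting only on the matrix would be discarded. For unknown reasons, this fusion fails to accumulate in mitochondria with the 45-residue linker. With 30 residues it arrives, and responds equally well to NADPH.

1. Join the ordinary COX8 presequence, NTRC, a 30-residue Gly/Ser/Ala linker and roGFP2, before trying stronger presequences.
2. Build the 45-residue version with the same presequence for comparison.
3. Image both against a mitochondrial marker.
4. Screen with the variant that localizes and responds to altered NADPH supply.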